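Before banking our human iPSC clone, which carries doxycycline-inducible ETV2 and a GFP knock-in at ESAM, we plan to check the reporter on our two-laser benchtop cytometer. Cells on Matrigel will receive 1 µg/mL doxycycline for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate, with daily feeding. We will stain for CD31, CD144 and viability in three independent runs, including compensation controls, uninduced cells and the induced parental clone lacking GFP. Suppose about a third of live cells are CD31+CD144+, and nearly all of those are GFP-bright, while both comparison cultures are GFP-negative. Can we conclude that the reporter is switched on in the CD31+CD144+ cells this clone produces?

Your conclusion requires that the green signal comes from the knock-in and that it belongs to the same cells that carry CD31 and CD144.

The strongest alternative is that induction makes cells look green for another reason. Differentiation changes cell size and autofluorescence, doxycycline is weakly fluorescent, and some inducible cassettes carry their own fluorescent marker. Uninduced cells alone would miss all of these. However, your induced parental clone has the same cassette, drug exposure and medium, and it is GFP-negative. Spillover from the antibodies is a reasonable concern on a two-laser instrument, because it would brighten precisely the double-positive cells, but the compensation controls and the stained parental culture address that too. Constitutive GFP expression, such as from a leftover selection cassette, is excluded by the negative uninduced cells.

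Could the signals come from different cells? Doublets can pair a green cell with a stained one, but they could hardly make nearly the whole double-positive population bright in three independent runs, and routine singlet gating removes most of them. Your viability stain deals with dead cells that fluoresce and bind antibodies nonspecifically.

Having only a third of the cells convert does not weaken the inference, because your claim concerns that third. Harvesting might strip CD144 from some cells and lower the fraction, but it would not create GFP in those you count. It is also possible that ETV2 activates ESAM directly, or that some marker-negative cells are green. Those points would matter if you claimed that GFP is specific to endothelium or marks mature cells, but the reporter would still be on in the population you named.

Yes, that result would show that the reporter is switched on in nearly all the CD31+CD144+ cells this clone produces under your induction conditions. The controls leave little risk of a false positive, so go ahead with the check as planned.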